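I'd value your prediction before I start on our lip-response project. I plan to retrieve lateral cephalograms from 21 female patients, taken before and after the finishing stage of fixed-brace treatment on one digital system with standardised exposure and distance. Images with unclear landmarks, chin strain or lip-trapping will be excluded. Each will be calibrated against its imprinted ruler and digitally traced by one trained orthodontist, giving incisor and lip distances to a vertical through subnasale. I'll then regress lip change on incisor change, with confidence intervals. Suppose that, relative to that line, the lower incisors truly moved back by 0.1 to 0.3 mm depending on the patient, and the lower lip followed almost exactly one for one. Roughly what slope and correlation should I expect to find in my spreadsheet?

Each distance in your spreadsheet responds to the position of the reference line as well as to the tooth or lip. Your true movements have a between-patient standard deviation of only about 0.06 mm. A rough, fairly optimistic placement error of 0.3 mm per landmark becomes 0.42 mm when two films are subtracted, about fifty times the true variance.

If the lip and incisor errors were independent, this would flatten both slope and correlation to nearly zero. But both distances share one line. Placing subnasale too far forward makes the incisor and lip appear to retreat together by the same amount. With equal errors at all three landmarks, half the measured variance is shared, giving a slope and correlation near 0.5.

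The line's tilt adds more shared error. Both landmarks lie roughly 25 to 30 mm below subnasale, so a one-degree difference in head posture or line construction shifts both by almost 0.5 mm. Ruler calibration and a single tracer do not remove this.

I would therefore expect a slope and correlation of roughly 0.5 to 0.9, perhaps 0.7, quite possibly with a confidence interval excluding zero. That will resemble the true relationship, but you would get almost the same result if the lip had not followed at all. Superimposing on stable structures and retracing will help expose the shared error, but will not resolve movements this small. To estimate lip response, you need patients whose incisor movements span several millimetres.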